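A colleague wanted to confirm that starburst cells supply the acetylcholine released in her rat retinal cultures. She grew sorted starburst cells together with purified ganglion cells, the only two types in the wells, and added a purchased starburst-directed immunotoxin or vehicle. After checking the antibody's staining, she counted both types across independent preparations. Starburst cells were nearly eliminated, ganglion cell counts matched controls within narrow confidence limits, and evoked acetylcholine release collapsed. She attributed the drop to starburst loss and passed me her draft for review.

Her conclusion is sound. The question to ask of any such lesion is whether something could have died without being counted. In an intact eye that can easily happen, because selective staining of fixed tissue does not predict which living cells will take up a conjugate and succumb. Horizontal cells, lying in a different layer, may fare as badly as the intended target. An eye injection would therefore call for cross sections and a broader marker such as calbindin before anyone credited starburst loss.

These wells contain two cell types, and she counted both. There are no horizontal cells and no unexamined layers. Her evidence that ganglion cells survived also rests on narrow confidence limits, which say more than a nonsignificant test would. Staining for further classes would add nothing.

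I recommend that she proceed as drafted, showing both counts beside the release measurements and treating each independent preparation as a replicate. She can state that removing starburst cells accounts for the fall in acetylcholine release in these cultures.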